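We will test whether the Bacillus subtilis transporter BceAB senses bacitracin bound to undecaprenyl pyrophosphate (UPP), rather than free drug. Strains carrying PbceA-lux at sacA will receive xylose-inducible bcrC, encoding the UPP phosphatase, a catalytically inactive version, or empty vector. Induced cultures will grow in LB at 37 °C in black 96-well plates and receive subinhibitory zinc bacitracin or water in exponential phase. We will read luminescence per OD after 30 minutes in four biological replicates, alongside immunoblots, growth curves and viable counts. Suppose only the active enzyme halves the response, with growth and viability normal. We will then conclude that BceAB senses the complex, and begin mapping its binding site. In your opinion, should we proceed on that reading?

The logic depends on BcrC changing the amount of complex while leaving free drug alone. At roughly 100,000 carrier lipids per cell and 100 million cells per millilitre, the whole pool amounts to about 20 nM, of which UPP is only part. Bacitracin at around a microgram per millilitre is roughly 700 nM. Free drug should therefore barely change. The logic also requires, however, that the cell turn a given stimulus into the same amount of light. Does anything here test that? The inactive enzyme matches the burden of protein production but leaves the carrier cycle untouched, so any wider consequence of excess phosphatase activity would appear only in the active strain. Normal growth and viability do not show that membrane signalling and reporter output are intact. A general twofold dampening would give exactly the supposed result, whatever BceAB recognises.

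At low occupancy, the amount of complex is proportional to drug multiplied by UPP. Changing UPP should thus move the half-maximal bacitracin dose while sparing responses to drugs that bind something else. General dampening would instead lower the curves for those drugs too, and the curves would overlap once each was scaled to its own range. One dose of one drug cannot separate these outcomes.

The halving should be treated as inconclusive, and mapping should wait for two additions. First, measure full subinhibitory dose-response curves at 30 minutes for bacitracin and for mersacidin, which activates BceAB but targets lipid II. Second, include a bcrC deletion, since accumulating UPP should lower the bacitracin EC50. A shift confined to bacitracin would support sensing of the complex. Laboratories differ in what they find with such manipulations, so the pattern needs checking in these strains.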